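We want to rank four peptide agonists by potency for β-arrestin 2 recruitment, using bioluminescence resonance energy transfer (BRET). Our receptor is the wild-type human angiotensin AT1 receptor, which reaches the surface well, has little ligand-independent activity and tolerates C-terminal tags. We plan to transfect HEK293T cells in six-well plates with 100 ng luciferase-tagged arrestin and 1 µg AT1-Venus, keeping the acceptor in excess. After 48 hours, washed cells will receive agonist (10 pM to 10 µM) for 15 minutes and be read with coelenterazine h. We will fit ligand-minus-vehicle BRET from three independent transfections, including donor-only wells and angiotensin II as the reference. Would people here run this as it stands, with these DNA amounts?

Let's start with the amounts. The luciferase is on arrestin, so the signal reflects the fraction of arrestin that ends up near Venus. Keeping that donor scarce and the receptor plentiful is the right way round, since spare arrestin would only add light without transfer. A tenfold DNA ratio needn't give a tenfold protein ratio, but you don't need an exact one, and 1.1 µg is a modest load for a six-well plate.

That arrangement relies on the receptor sitting at the surface and leaving arrestin alone until agonist arrives. If it were stuck inside or already active, a large excess could raise the baseline and use up the response window. You have wild-type AT1 with good surface delivery, little basal activity and tolerance of the tag, so those conditions hold. Random collisions will add some background, which the vehicle subtraction handles, while donor-only wells account for luciferase light in the Venus channel.

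Could abundant receptor distort the potencies? It could recruit most of the tagged arrestin before full occupancy, shifting curves left and making partial agonists look fuller. It could also bind an appreciable share of peptide at the lowest doses. Fifty thousand cells with a million receptors each in 100 µL, for example, would be just under a nanomolar of sites. That would mainly compress differences between subnanomolar agonists rather than reverse them. Both effects would matter for extracting affinities or intrinsic efficacies, but you want relative EC50 values in one system, with angiotensin II alongside.

Then there's timing. A single reading would be awkward for a receptor that releases arrestin quickly, but AT1 holds it and carries it into endosomes, so the pair should still be together at 15 minutes. Washing removes serum peptidases, and the short incubation limits degradation. Coelenterazine h suits a Renilla donor with Venus, and taking a ratio largely cancels its fading light output.

Finally, six orders of magnitude should bracket the curves around the nanomolar potency expected for angiotensin II, and three independent transfections will show whether the order holds as expression varies.

Yes, I'd run it as it stands, with 100 ng of arrestin and 1 µg of AT1-Venus.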